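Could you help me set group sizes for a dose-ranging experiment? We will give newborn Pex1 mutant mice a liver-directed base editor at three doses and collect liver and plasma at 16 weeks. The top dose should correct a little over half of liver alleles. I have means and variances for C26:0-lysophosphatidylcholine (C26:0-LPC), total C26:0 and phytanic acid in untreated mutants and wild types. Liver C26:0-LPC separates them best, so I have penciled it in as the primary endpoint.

Most people would size the groups to detect C26:0-LPC falling toward wild type. Instead, predict roughly zero reduction, even in liver. This minor pool has its own sources and turnover, and can stay high for months while total hepatic C26:0 and histology recover. Adding mice cannot fix that endpoint.

Calculate group sizes from total hepatic C26:0 or phytanic acid, using the smallest dose difference that matters to you. Keep C26:0-LPC as a secondary measurement in the same animals, since the evidence covers only one model for about four months.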